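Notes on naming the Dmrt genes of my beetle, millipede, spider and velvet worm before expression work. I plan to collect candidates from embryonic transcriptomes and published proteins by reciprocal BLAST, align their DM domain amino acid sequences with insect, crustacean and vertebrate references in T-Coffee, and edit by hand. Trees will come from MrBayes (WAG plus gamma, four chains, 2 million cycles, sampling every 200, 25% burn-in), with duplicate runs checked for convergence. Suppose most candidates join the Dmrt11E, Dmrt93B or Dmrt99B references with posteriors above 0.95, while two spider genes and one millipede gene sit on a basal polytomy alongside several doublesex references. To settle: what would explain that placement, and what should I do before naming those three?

The DM domain has only about 60 residues, many fixed by zinc and DNA binding, so few positions record ancestry. Conserved subfamilies can retain enough shared substitutions to cluster, whereas doublesex evolves quickly and its signal erodes.

Is the domain simply too short here? It suffices for the three supported groups, but even known doublesex references fail to unite, so this alignment cannot identify that group. The polytomy most likely reflects insufficient information. The three genes could be doublesex orthologues, divergent members of another subfamily or lineage-specific duplicates. Sharing a polytomy does not establish orthology, and longer runs will not supply missing characters.

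I should obtain full-length sequences, exclude fragments and misassemblies, and look for a DMA domain or a doublesex-type dimerisation domain. I should then add chelicerate and myriapod references and rebuild trees with any reliably alignable flanking regions, comparing intron positions and synteny where possible. Sex-specific expression would be supporting evidence only. The well-supported candidates can be named now, while these three keep neutral labels such as Dmrt-like A, B and C.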